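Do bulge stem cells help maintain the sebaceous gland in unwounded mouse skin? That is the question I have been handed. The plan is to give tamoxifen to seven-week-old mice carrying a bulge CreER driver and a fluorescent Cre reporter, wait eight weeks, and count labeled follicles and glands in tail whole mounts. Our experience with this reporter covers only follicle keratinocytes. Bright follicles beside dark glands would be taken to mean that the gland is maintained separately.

Before counting dark glands, I need to see this reporter in a sebocyte that has certainly recombined. Glowing follicles cannot establish that. In the olfactory bulb, TRE-tdTomato-sypGFP is bright in accessory neurons yet nearly misses tagged mitral cells next door, mouse after mouse. My own hunch is that the transgene gets silenced in those cells. I cannot say that a directly Cre-dependent reporter in skin would do anything similar, but our whole conclusion would rest on an absence.

I will cross our reporter to K14-Cre, which recombines throughout the skin epithelium, including the sebaceous lineage. I will process that skin at the same age and with the same settings, identifying sebocytes with a lipid stain in a separate channel.

If those sebocytes are clearly labeled, dark glands in the tracing count against a contribution from the marked cells over eight weeks. If they are faint, I will repeat the tracing with a reporter that does show sebocytes, using the same driver, dose and chase, and compare both. I am requesting the K14-Cre mice today.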